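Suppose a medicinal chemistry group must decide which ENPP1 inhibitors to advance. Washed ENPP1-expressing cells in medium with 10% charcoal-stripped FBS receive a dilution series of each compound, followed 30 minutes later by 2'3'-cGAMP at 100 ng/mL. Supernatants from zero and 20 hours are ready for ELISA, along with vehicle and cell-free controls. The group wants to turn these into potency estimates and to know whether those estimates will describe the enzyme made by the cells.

Begin with the two possible sources of hydrolysis. Approximating both as first order, with rate constants s for serum and k for cells, gives

C(t) = C(0) × exp[−(s + k)t].

In ordinary FBS, s is substantial, and a compound's apparent potency mixes inhibition of bovine and cellular ENPP1. It seems natural to keep that term for stripped FBS, because charcoal leaves most protein behind. Yet stripped serum can lack cGAMP-hydrolyzing activity, so the appropriate starting expectation is s ≈ 0. The procedure follows from this.

1. Predict the upper plateau. Without cells, or at full inhibition, k is also about zero, so C(t) stays near 100 ng/mL. Cell-free medium should need no inhibitor to reach this level.

2. Derive the dilution. Placing a sample at the curve's midpoint M requires a factor of C(t)/M. For M = 2.5 ng/mL, time-zero, cell-free and fully inhibited samples all need 40-fold dilution. Assuming heavy serum loss could underdilute the cell-free reference tenfold or more and spoil every value normalized to it. Read vehicle and partly inhibited wells at smaller dilutions too.

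3. Test the premise. Define R = C(t)/C(0). In cell-free wells, R₀ = exp(−st), which should be close to one. The evidence comes from one commercial serum and establishes no exact half-life, so a low R₀ calls for a different lot.

4. Isolate the cells' contribution. Since R/R₀ = exp(−kt), cell-dependent loss is 1 − R/R₀, and k = −ln(R/R₀)/t.

5. Obtain potency. At each dose, fractional inhibition is 1 − k(dose)/k(vehicle). Fit this against log dose and take the half-inhibition point as the apparent IC50. If vehicle samples are too depleted to quantify, shorten the incubation.

Provided R₀ is near one and washing removed the ordinary growth serum, the activity being inhibited comes from the cells. The compounds can then be ranked on these values without any allowance for bovine enzyme.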